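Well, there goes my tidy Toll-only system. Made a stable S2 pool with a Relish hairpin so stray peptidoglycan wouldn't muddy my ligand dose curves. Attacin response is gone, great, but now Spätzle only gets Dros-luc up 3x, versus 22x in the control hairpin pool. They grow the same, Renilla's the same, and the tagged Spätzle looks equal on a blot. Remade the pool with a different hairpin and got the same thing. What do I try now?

My best bet is that Relish was supplying much of your Drosomycin response. In S2 cells, Spätzle-induced Dros-luc can need Relish as well as Dorsal, even when upstream Imd components are dispensable, perhaps because the two cooperate at the promoter. This may not hold in every S2 stock, so check yours as below. Two hairpins agreeing makes an off-target effect unlikely. I'd block Imd further upstream, at PGRP-LC or Imd itself, which removes peptidoglycan sensing through that pathway while leaving Relish available.

The other good possibility is that stray peptidoglycan was synergizing with Spätzle all along, making 3x closer to your true Toll-only response. Also glance at your unstimulated firefly/Renilla ratios, since a raised baseline in the Relish pools would shrink the fold change.

Before making another pool, treat parental cells with dsRNA against PGRP-LC, imd, kenny or Relish, with lacZ and MyD88 as controls. Use about 15 µg per million cells for three days, then compare buffer, Spätzle, E. coli peptidoglycan and both ligands together. Read Dros-luc, and confirm each Imd block by loss of peptidoglycan-induced Attacin.

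If the upstream knockdowns keep roughly 22x while Relish drops it, you need Relish itself, and a PGRP-LC hairpin targeting a region shared by all isoforms should give you your system. If they all fall toward 3x, Imd signaling was boosting the response. In that case, add boiled Spätzle prep to control cells. Peptidoglycan survives boiling, so Attacin induction points to the prep, which needs remaking or further purification by size exclusion. If that is negative, suspect the medium or basal Imd activity, and try a fresh serum lot.

Should the clean response prove too small for dose curves, try 1 µM 20-hydroxyecdysone for 24 hours beforehand, rechecking Attacin because it also raises PGRP-LC. You can also fall back on parental cells with clean ligand, running Diptericin alongside to flag contamination.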